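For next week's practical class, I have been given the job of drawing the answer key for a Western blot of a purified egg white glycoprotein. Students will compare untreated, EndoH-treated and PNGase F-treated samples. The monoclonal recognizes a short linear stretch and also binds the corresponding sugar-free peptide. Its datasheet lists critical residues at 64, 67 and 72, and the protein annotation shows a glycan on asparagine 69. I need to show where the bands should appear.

Residue 69 falls between the contacts, so I should allow for an empty PNGase F lane. Digestion makes it a negatively charged aspartate, which could prevent binding even though the antibody needs no sugar. I will draw a dashed band at backbone mass, captioned "present, but may go undetected." EndoH keeps the asparagine, so that lane may stay visible. Because evidence for this effect is sparse, I will try the digests before class, using a protein stain and an antibody against a distant epitope to distinguish failed recognition from missing protein.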